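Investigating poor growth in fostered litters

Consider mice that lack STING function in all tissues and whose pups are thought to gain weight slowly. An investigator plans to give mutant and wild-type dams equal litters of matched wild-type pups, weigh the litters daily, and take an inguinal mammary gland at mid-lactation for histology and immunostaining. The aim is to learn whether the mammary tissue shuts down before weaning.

The collection must include the thoracic #3 gland as well as the inguinal #4 from every dam. In fostering mutants of this kind, #3 is shrunken and involuted by mid-lactation. The #4 gland has somewhat small alveoli but normal involution markers, so the planned sample would miss the lesion.

Process the positions separately. Score involution where alveolar loss coincides with increased pSTAT3 and cleaved caspase-3 and decreased pSTAT5. Compare genotypes within each position, using dams as replicates. To claim a regional effect, subtract each dam's #4 value from her #3 value and test whether that difference depends on genotype. During nursing, record deaths and teat use, and replace lost pups.

Loss of #3 is likely to be part of the reason the pups lag. That judgement should change if sampling from days 1–2 onward shows growth faltering and teats falling idle while #3 is still intact, which would favour regression as a consequence. Take both positions first, and add the early collection if #3 alone regresses.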